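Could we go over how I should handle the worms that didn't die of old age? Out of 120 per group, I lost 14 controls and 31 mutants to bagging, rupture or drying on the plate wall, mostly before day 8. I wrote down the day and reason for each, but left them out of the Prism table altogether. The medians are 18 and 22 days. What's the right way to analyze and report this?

Put them back in as censored animals, since they count as alive and at risk until you lost them. In Prism's survival table, give each worm a row with its day, entering 1 for an age-related death and 0 for bagging, rupture or drying. Then compare the Kaplan-Meier curves with the log-rank test.

Your medians will probably change little, because most losses came before the deaths began. The bigger issue is that you lost 26% of mutants against 12% of controls. That may be a real phenotype, and censoring assumes the lost worms would have aged like the rest.

I would report:

- The total, deaths and censored animals per group (120/106/14 and 120/89/31), with losses broken down by reason.
- The recalculated medians, log-rank P value, censoring rules and definition of day 0.
- A second analysis counting bagging and rupture as deaths, with wall losses still censored. If the advantage disappears, say that the extension applies to animals that escape those early deaths.

Show each independent replicate separately, ideally three. If bagging dominates, add a repeat with about 50 µM FUdR from late L4 in both groups, remembering that it can itself alter lifespan in some mutants. Otherwise, start about 150 mutants next time to cover the losses.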